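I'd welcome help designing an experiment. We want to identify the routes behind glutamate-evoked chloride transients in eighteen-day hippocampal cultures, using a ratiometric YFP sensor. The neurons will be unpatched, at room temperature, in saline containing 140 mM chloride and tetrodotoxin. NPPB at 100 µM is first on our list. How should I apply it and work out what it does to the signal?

You will be inferring a pathway's role from what its inhibitor does, so consider what else depends on that inhibitor. Where processes are linked, a drug's effect includes the neighbour's response. In DNA replication research, mirin is used to stop the degradation of reversed replication forks, but it also affects a competing restart pathway and may cause more reversed forks to form. Their recovery can thus overstate degradation.

For you, the link is voltage, which governs every open chloride channel. NPPB depolarizes these cells by around 10 mV and can lift the baseline even while shrinking transients. Measuring from the old baseline would understate the block, and calling the lift acidification could hide real entry.

A chloride blocker can raise chloride, probably through depolarization and influx by the routes it spares, though that link is unproven. So apply NPPB alone after a vehicle baseline, wait three to four minutes, report the shift separately, and measure transients from the new level. Before attributing the shift to pH, repeat in gluconate saline containing about 8 mM chloride, where influx should vanish. Then use current clamp to measure the voltage reached with NPPB, glutamate and their combination.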